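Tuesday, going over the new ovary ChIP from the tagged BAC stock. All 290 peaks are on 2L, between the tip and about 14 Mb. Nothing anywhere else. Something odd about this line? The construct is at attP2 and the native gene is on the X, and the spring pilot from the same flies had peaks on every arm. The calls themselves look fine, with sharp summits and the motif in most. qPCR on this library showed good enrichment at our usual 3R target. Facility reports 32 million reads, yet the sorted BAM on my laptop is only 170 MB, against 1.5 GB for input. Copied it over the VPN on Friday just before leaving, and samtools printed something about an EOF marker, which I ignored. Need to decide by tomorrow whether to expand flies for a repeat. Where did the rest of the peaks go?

The missing peaks are almost certainly in the part of the BAM that never reached my laptop. Friday's transfer must have been cut short, which explains the EOF warning and the size. A sorted BAM runs in chromosome order, usually with 2L first, and 14 Mb is about a tenth of the genome, matching 170 MB against 1.5 GB. The 3R qPCR says the library has signal elsewhere.

Today I'll check the size of the facility's copy, fetch it again with rsync -P so that it can resume, and compare md5 checksums. Then I'll run samtools quickcheck, rebuild the index, and use samtools idxstats to confirm reads on every arm and a total consistent with the reported 32 million. The input gets the same checks before I call peaks again and regenerate the tracks.

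If the facility's BAM is also short, I'll ask them to regenerate it, or realign from the FASTQs, which should take only a few hours. If the VPN keeps dropping, their idxstats output alone would settle it before tomorrow.

Nothing here points to the line, so I won't expand flies for a repeat.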